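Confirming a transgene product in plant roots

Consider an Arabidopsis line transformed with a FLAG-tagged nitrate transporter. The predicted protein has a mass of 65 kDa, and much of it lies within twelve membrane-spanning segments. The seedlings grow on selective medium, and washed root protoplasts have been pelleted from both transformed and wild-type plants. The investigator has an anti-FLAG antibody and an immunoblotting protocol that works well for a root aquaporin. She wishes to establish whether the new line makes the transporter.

Her most consequential choice is the temperature at which the sample meets SDS. Hydrophobic proteins can aggregate on boiling, so membrane protocols commonly substitute 37°C. For some proteins, however, even this is enough to erase a weak band. Success with the aquaporin offers no assurance, because sensitivity differs between proteins, and a normal loading control is equally uninformative. The first blot should therefore include material that has never been warmed.

Begin by treating the washed pellets with DNase I, since DNA keeps unheated lysates viscous. Only then add one volume of 2× Laemmli buffer at room temperature, bringing the mixture to 2% SDS and 5% β-mercaptoethanol. Divide it at once. One portion stands on the bench for about 45 minutes while the other spends that time at 37°C. Where material allows just one treatment, the bench portion takes priority. Handle the wild type identically, run equal amounts in neighbouring lanes, and collect a long exposure. Whichever treatment gives the clearest band absent from the wild type becomes the standard for this protein.

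Apparent mass needs careful interpretation. Membrane proteins may migrate some 20–25% below prediction, so a specific band near 50 kDa could be the intact transporter. A species at double the expected mass may be a dimer that survived the mild preparation. That reading is supported if heating a separate portion to 80–85°C removes the upper band but leaves the monomer.

If a warmed preparation has already given an empty lane, expression remains unconfirmed until a new pellet has been processed at room temperature, as the loss may be irreversible. Only after that fails should attention turn to immunofluorescence, alternative extraction or transfer conditions, and the construct and its transcript.

Support for this precaution is limited. Aggregation is the probable but unproven cause, and how often 37°C fails is unknown, which is why both treatments are compared. Soluble proteins generally need no such care.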